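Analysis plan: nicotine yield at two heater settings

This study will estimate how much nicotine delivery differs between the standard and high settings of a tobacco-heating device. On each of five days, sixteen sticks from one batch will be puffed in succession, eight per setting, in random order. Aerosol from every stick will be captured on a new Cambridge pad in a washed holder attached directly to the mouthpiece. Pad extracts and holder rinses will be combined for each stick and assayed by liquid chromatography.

All valid sticks will enter the analysis, whatever their position in the day. Restriction to the start of a run is warranted when a reused line and filter feed an online instrument, because heated-tobacco residue can increasingly retain and delay nicotine. Here, collection takes place at the mouthpiece on new material, so that mechanism cannot operate.

Yield will be calculated as the blank-corrected nicotine concentration multiplied by the combined extract volume and any dilution factor. Results will be excluded only for recorded device faults, collection leaks or failed analytical quality controls, and every exclusion will be listed.

A linear model will relate yield to heater setting, with day as a blocking factor. The primary result will be the adjusted difference, high minus standard, in milligrams per stick, with its 95% confidence interval. The mean, standard deviation and count will also be given for each setting. Residuals will receive routine checks for unequal variance and unusual values, and daily differences will be plotted to show how consistent the effect is.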